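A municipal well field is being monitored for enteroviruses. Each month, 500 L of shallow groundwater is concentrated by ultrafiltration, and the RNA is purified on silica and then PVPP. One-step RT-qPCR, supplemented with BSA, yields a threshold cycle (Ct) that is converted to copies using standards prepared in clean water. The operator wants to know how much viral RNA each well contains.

Each Ct reflects the RNA successfully copied into DNA and amplified. Humics that survive purification hinder this, so at fractional efficiency E, a delay ΔCt understates copies about (1 + E)^ΔCt-fold. BSA may remove only one cycle, roughly twofold. Reverse transcription is the likely bottleneck, which suggests protecting the single-stranded template: add T4 gene 32 protein at 25 ng/µL, with 400 ng/µL BSA, to samples and standards. Recovering five cycles would mean about thirtyfold more signal. Because evidence is sparse and mixed across laboratories, measure ΔCt yourself, as spiked extract minus spiked water, with and without gp32.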